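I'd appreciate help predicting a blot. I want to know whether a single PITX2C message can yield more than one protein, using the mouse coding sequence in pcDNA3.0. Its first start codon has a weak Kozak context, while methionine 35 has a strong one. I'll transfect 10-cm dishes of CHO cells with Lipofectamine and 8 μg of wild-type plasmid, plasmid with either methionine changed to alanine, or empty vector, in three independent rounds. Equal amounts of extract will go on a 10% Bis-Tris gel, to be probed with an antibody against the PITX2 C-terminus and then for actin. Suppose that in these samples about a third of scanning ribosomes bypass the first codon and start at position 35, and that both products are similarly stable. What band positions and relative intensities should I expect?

The small ribosomal subunit scans from the cap and can pass an AUG in a weak context, then initiate at a stronger one downstream. Starting at methionine 35 keeps the reading frame but omits 34 residues, or roughly 3.7 kDa. Both products retain the C-terminus, so your antibody should detect them about equally, and with similar stability their intensities will follow initiation frequency.

The wild-type lane should therefore show a resolvable doublet, with full-length protein at roughly 35–36 kDa and the shorter form at roughly 32 kDa, in an upper-to-lower ratio of about 2:1.

Changing the first methionine to alanine should leave only the lower band. Nearly all scanning ribosomes now reach position 35, so it could be about three times as strong as the wild-type lower band, given similar transfection. Changing methionine 35 should leave only the upper band, at about its wild-type intensity, because ribosomes that bypass the first codon are still lost to full-length synthesis. Empty vector should show neither, and actin should be even at about 42 kDa.

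Could the short form be peculiar to overexpression in CHO cells? That would matter for a claim about its abundance in native tissue, but you are asking whether one message can yield two proteins, and this system tests that directly. Loss of each band with its own start codon, across three rounds, would show that it can.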